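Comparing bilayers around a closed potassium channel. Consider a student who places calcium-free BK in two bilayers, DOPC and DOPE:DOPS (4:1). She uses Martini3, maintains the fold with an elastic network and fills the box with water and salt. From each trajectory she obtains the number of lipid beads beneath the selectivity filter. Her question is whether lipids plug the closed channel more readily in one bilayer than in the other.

Lipid occupancy depends strongly on pore hydration. A wet cavity may admit just a few headgroups, whereas block involves tails amounting to roughly twenty heavy atoms, or five beads, and upward. Atomistic calcium-free BK usually loses its water, but the networked model can retain it. Once water is excluded, expect more lipid and possibly no difference between bilayers.

The student therefore needs four systems, with each bilayer both wet and dry.

1. Empty the cavity in the dry pair, and repel only water with V = ½k(R − r)² for r < R, where r is the distance from the cavity centre. Begin at R = 1.1 nm and adjust R and k until drying is confined to the cavity.
2. Restrain all four backbones at about 1 kJ/mol/nm².
3. Sample tens of microseconds each, across independent replicas.
4. Count water, headgroups and tails, and compare bilayers within each condition.

Attributing a difference to charge also requires pure DOPE. The evidence for this behaviour is narrow, so measure hydration with whichever network you use.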